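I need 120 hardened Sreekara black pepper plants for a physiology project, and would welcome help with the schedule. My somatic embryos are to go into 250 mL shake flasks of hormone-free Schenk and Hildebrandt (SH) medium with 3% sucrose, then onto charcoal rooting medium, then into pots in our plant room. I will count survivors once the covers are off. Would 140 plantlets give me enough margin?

The 3% sucrose in your conversion flasks is what will leave you short. Sreekara plantlets raised in it have weak taproots, and you should expect to lose about half during hardening despite the charcoal passage. Replace it with 3% glucose. More embryos convert, the plantlets are greener and less glassy, their taproots are thick and branching, and nearly all survive direct potting.

Build up your stock on hormone-free SH with 1% sucrose in darkness at 25°C, since embryos hardly multiply in 3% glucose. Then prepare liquid SH with 30 g/L glucose at pH 5.8 and autoclave it for 15 minutes at 121°C. Give each flask 50 mL of medium and about 50 mg of embryogenic mass, torpedo stage or later. Shake under 16-hour days and renew the medium on day 15.

On glucose, your margin is reasonable. Take the routine charcoal passage off the schedule, pot 140 well-rooted plantlets on day 30 in equal parts sand and potting soil, and keep them under moistened clear bags for 15 days.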